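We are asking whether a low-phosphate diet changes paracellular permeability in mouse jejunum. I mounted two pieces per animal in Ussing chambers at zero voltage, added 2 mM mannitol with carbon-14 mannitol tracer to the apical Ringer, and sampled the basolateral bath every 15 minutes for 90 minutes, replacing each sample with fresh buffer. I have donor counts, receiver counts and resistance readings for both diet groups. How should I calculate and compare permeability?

You can use the ordinary calculation, flux divided by donor concentration, on the data you have.

That calculation misleads when a carrier also moves the measured solute through the cells. Phosphate at a few millimolar is such a case, because even a saturated carrier can rival diffusion, and the opposite direction must then be measured. Your probe is mannitol, which has no appreciable carrier-mediated route across mouse jejunum. Any phosphate transporters induced by the diet will not carry it, so one direction is enough.

1. Subtract background from all counts. Divide donor activity per milliliter by donor mannitol per milliliter to obtain specific activity, and use this to convert receiver counts to concentrations.

2. Calculate the cumulative amount transferred at each time. Multiply receiver concentration by bath volume, and add the amounts removed in all earlier samples.

3. Plot that amount against time and fit the straight portion after the initial lag. Confirm that the donor stayed nearly constant and that the receiver stayed below about a tenth of the donor concentration.

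4. Divide the slope by the exposed area to obtain flux J, and calculate P = J/C. With J in nmol per square centimeter per second and C equal to 2,000 nmol per cubic centimeter, P is in centimeters per second.

5. Inspect the resistance records for tears or deterioration, since damaged edges also pass mannitol. Apply the same exclusion rule to both diets.

6. Average the pieces from each mouse, so that the animal is the unit of analysis. Compare diets with Welch's t test, using logarithms if the values are skewed, and give the difference or ratio with its confidence interval.

Report the result as paracellular permeability to mannitol. Tight junctions discriminate by size and charge, so the value describes a small neutral solute.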